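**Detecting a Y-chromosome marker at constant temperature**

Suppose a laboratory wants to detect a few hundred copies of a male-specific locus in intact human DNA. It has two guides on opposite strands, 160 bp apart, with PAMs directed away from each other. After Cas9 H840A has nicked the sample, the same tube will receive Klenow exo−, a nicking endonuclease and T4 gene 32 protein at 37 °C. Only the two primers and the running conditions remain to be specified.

Give each primer a 3′ overhang whose own predicted Tm exceeds 50 °C. This is the stretch reaching past the PAM-distal end of the protospacer into the interval between the guides. Grow it base by base, recalculating its nearest-neighbor Tm in isolation. Around 15–25 bases usually suffice.

Immediately 5′ of it, place 16 bases complementary to the displaced flap, and precede those with the nicking-site tail. The flap match seldom needs optimizing.

Judging the entire binding region instead can overestimate the useful Tm by tens of degrees. The likely reason is that each Cas9 stays in place and bars the polymerase approaching from the other side. Initial copies consequently finish at its border and offer the opposite primer nothing except an overhang match, further weakened by gene 32 protein. Unless that match holds, growth never becomes exponential. This mechanism is an inference, and an overhang-length series will check the empirical cutoff under your conditions.

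Preincubate with Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer and, for genomic DNA, 8 µM gene 32 protein. Probe the amplicon's middle, because scarce template favors primer dimers.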